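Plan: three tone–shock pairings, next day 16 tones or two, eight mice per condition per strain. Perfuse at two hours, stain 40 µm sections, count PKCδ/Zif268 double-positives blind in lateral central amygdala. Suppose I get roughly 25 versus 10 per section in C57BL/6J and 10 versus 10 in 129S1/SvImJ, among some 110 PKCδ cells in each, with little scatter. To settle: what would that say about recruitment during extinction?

Let's follow the signal from the tone to the count. Both groups are conditioned, handled and reminded of the tone, so those sources of Zif268 are shared. The extra 14 tones drive activity, which becomes transcript and then nuclear protein. At two hours we are within the usual detection window, and protein from yesterday's shocks should largely be gone. We leave behind cells that were inhibited or fired without inducing Zif268, so we are counting transcriptional recruitment.

Next we fix, section and stain. Could we lose cells differently between strains? We find about 110 PKCδ cells everywhere, which argues against a missing population or unequal sampling. Poor Zif268 detection in 129S1 could flatten a response, but it would have to hide about 15 extra cells per section while leaving the two-tone count equal to that in C57BL/6J. That is unlikely. With only about 9% labelled, we are nowhere near running out of cells either.

Then we attach a meaning to the count. Sixteen tones bring more sound and probably more chamber time, as well as extinction learning. Could exposure alone explain the rise? The 129S1 mice get the same exposure without any rise, which makes a generic sensory response less attractive, although a strain-specific one remains possible. That limits claims about mechanism, but the cells are still recruited during extinction training.

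So we would conclude that extinction training recruits additional lateral central amygdala PKCδ neurons in C57BL/6J, from about 9% to 23%, and that this recruitment is absent by Zif268 labelling in 129S1/SvImJ. The strain-by-condition interaction is the relevant comparison. The pattern fits the known poor extinction of 129S1 mice, which the freezing records can confirm in these animals. It associates recruitment with successful extinction, while showing that the cells cause extinction would require manipulating them.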